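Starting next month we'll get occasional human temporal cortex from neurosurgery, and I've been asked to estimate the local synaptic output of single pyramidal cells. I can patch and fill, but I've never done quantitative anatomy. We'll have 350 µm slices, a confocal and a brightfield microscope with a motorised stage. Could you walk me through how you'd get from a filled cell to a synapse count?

I'd reconstruct the axon in brightfield, multiply its length by bouton density, and correct for the fraction of boutons that are synaptic.

1. Fill cells at least 50 µm deep with 0.3 to 0.5% biocytin for 20 to 30 minutes, one per slice. Withdraw slowly to reseal.
2. Fix overnight in 4% paraformaldehyde at 4 °C.
3. Quench peroxidase, permeabilise, develop with ABC and DAB, and mount in Mowiol with spacers.
4. Trace under oil immersion in Neurolucida, or from stacks in the free SNT plugin, marking cut ends. Check the objective's working distance, and measure slice thickness to correct for shrinkage.
5. Count boutons on 20 to 30 randomly placed 50 µm segments, sampling straight trunks and terminal branches separately. Fix your criterion beforehand, such as 1.5 times shaft width.
6. In other cells, use fluorescent streptavidin, resection at 50 µm, and stain for VGLUT1 and Homer1. Measure the fraction of swellings with both by confocal, watching for autofluorescent lipofuscin. Score each branch type separately, since swellings on straight stretches between terminal clusters often lack synapses in cat visual cortex, though human cells may differ.
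7. Multiply length, density and that fraction for each branch type, then sum.

Report putative synapses within the slice, since much of the axon is cut away, and account for donor in your statistics. Serial EM is better if you need confirmed synapses, including multiple contacts per bouton. Practise on mouse slices before the first case.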